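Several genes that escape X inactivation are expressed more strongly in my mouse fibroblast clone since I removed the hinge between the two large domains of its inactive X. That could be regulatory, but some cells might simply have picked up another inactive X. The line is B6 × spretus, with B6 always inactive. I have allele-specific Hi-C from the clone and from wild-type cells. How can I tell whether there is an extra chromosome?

Total Hi-C coverage could give you a false yes. Cis pairs, whose ends lie on one chromosome, overrepresent the inactive X, and a hinge deletion can make this worse than in wild type. Dividing by wild type would then preserve part of the artifact. Let trans pairs, which join separate chromosomes, decide the question.

First, extract nonduplicate trans pairs with both mapping qualities at 30 or above, leaving out X-to-X contacts. Label an end B6 or spretus only when it carries an informative variant itself.

Then take B6/spretus on the X and divide it by B6/spretus summed across autosomes, skipping any that are plainly unbalanced. Do this within each library.

An extra inactive X in a fraction f of cells should give about 1 + f. Take an elevation seriously only if it exceeds the variation among normalized autosomes. If it appears only when you restore cis pairs, suspect contact recovery.

Sensitivity to small fractions has not been established, and compaction might influence trans counts too, so score cells by X-paint and Xist RNA FISH before concluding that the change is regulatory.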